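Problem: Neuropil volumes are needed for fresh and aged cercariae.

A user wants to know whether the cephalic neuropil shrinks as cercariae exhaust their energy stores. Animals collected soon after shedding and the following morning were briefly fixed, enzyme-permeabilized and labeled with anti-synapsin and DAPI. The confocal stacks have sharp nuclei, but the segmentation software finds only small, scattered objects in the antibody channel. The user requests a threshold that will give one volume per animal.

Volumes taken from these stacks could report lost staining as lost tissue, and uneven digestion between tubes could pass for an effect of age. Proteinase K weakens synapsin labeling, most likely by damaging the epitope. No threshold can recover that boundary, and sharp DAPI says nothing about whether the epitope survived.

Remedy: Prepare both age groups again, omitting the protease.

1. Fix each for 2 hours in 4% formaldehyde, and rinse in PBS with 0.3% Triton X-100.
2. Give each 20 minutes in 1% SDS in PBS at room temperature.
3. Rinse, block and stain the groups in parallel with the monoclonal raised against Drosophila synapsin. Other synapsin antibodies need their own validation.
4. Confirm that fresh animals show a neuropil enclosed by nuclei, head cords, commissures and paired tail cords.
5. Only then acquire and segment both groups with identical settings.

Bright flame cells in a tubulin co-stain cannot replace step 4, because they withstand digestion that often erases nerve labeling. This preparation is supported qualitatively, so check that volumes agree between replicate batches before interpreting an age difference.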